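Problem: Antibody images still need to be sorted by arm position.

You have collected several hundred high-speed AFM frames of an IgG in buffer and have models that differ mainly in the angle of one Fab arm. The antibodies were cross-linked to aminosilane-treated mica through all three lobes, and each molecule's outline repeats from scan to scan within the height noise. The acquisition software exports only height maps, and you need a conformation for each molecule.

Diagnosis: Standard fitting to static simulated images is appropriate. That procedure becomes unreliable when a molecule shifts or rocks between scan lines, since the frayed edges can influence the score more than the domain of interest does. Such data call for a classifier trained on simulated line distortion. Here, all three lobes are fixed and the outlines repeat, so each frame records a single pose, just as a static template assumes. Training a network to undo motion would spend days of computing on a distortion these images lack.

Remedy:

1. Level each frame against the bare substrate, set the background to zero, and crop around isolated antibodies. Exclude any that overlap or touch the image border.

2. Estimate the tip radius and half-angle from a reference feature scanned with the same probe. The tip broadens every lobe, so the templates must include its shape.

3. Group your models into states that span the range of arm angles, and choose representative structures for each.

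4. Render a height map of every representative at the experimental pixel size. Cover all in-plane rotations and both faces of the molecule, allowing only tilts that keep the three lobes on the surface.

5. Slide each template across the cropped image and calculate the pixelwise correlation. Record the state and orientation with the highest score, along with the next best state.

6. Subtract the winning template from the image. A substantial residual at the Fab arm suggests a poor assignment or a conformation missing from your models.

7. Run the same fit on simulated images of structures left out of the template set, with noise matching your own. Combine states that it cannot separate.

Count each antibody once, however often it was scanned. Report the totals as conformations of the fixed sample, since attachment may favor some arm positions.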